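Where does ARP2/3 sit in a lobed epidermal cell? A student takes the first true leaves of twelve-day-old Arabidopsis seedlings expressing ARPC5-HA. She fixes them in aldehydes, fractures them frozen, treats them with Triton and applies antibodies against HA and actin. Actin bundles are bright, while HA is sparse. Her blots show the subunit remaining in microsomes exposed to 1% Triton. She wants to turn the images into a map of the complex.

Signal is roughly abundance × retention × labeling efficiency. Bright actin shows that antibodies entered, but nothing here establishes retention, since Triton-resistant microsomal ARP2/3 can still leave aldehyde-fixed cells.

Mapping abundance therefore requires immobilizing the complex early. Apply the amine–thiol crosslinker MBS at 400 µM for 20 minutes, then at 200 µM alongside 2% formaldehyde and 0.5% glutaraldehyde for an hour, both in PIPES/EGTA/magnesium buffer (pH 6.9) with 0.05% Triton. Afterwards, 0.1% Triton is acceptable. Whether saponin alone would suffice is unknown.

The retention factor remains unmeasured, so compare sibling leaves prepared without MBS.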